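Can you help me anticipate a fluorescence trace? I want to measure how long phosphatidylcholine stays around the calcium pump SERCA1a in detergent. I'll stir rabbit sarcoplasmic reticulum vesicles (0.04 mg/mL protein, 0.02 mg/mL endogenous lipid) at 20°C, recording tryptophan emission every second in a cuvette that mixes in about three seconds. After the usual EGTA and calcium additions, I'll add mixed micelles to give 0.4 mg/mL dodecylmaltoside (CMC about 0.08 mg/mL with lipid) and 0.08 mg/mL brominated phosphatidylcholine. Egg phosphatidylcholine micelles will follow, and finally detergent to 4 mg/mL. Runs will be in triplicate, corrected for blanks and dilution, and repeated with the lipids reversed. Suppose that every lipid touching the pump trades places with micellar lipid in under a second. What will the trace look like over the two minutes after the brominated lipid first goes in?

Bromines quench tryptophan only at very short range, so the signal reports the lipid directly touching the pump. It can change only as fast as mixing, solubilization and exchange allow.

Vesicle breakup could set the pace if detergent were barely sufficient. Here, roughly 0.32 mg/mL of dodecylmaltoside is micellar, against 0.10 mg/mL of total lipid, or about five detergent molecules per lipid. That is enough for full solubilization, and these dilute, stirred, protein-rich membranes should disperse within seconds, too quickly to shape a two-minute trace. Brominated lipid will then make up about four fifths of the lipid by mass.

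With exchange taking under a second, you should see **an abrupt drop in fluorescence, essentially complete in about the three-second mixing time or slightly longer, followed by a flat, lower plateau** for the rest of the two minutes. Only a few points will fall on the descent, which will also include any small change from solubilization itself. The step therefore gives an upper limit of a few seconds on the lipid's residence time.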